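A protein that loses activity at 37 °C, well below its published melting point, is easily written off as ageing badly. Yet in the detergent CHAPS it may be partly unfolded from the start, probably because detergent binds exposed greasy surfaces. An ingredient meant to keep a protein soluble can also choose its shape.

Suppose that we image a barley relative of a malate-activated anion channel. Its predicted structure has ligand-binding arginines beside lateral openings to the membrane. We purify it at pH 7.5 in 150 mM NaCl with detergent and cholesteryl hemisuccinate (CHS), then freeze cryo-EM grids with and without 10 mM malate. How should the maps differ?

Here too a solubilising aid surrounds every sample, and could hold them all in whichever state it binds best. The suspect is CHS, though the concern is blockage rather than unfolding. In the related channel, its sterol lodges in the openings while its succinate probably takes malate's place, apparently trapping lipid-plugged pores. Excess malate is no protection, because CHS concentrates in micelles. The barley maps may therefore match even if malate normally opens the pore.

For this untested relative, that is a suspicion to check before blaming the missing voltage or bilayer. Purify without CHS from solubilisation onward, image with and without malate, and classify on pore and lipid density without imposing symmetry. If CHS is masking the response, unplugged, malate-bound classes should appear.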